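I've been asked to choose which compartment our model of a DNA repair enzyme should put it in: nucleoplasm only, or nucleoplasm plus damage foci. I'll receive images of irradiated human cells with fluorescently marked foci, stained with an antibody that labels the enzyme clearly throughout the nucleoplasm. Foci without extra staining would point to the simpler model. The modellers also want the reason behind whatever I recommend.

I need our exact antibody and protocol tested on foci containing a fluorescent, epitope-retaining enzyme fusion, in separable colours. I'll confirm diffuse staining, then check antibody enrichment in those foci. Another marker cannot substitute.

My reason is that one p32 antibody stains an overexpressed fusion in chicken nucleoplasm but misses its puncta. That evidence is qualitative and may not generalise. The cause is unknown; inaccessible epitopes and fusion artefacts are only possibilities.

If our antibody tracks the fusion, blank endogenous foci favour the simpler model. Otherwise, I'll call recruitment undetermined and keep both.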